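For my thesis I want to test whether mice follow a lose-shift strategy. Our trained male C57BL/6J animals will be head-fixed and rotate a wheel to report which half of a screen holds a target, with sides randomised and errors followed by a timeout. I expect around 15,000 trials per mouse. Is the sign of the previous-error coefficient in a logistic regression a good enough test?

The standard regression lumps every trial together, which mixes two behaviours. Disengaged mice repeat errors, probably because they are stuck on a side, whereas engaged mice tend to shift. The combined coefficient indicates repetition and can hide what you are looking for.

Separate the two first. A reasonable tool is a GLM-HMM, which models choices as logistic functions of stimulus and bias in several hidden states. Use multiple initialisations and let held-out sessions decide among one to four states. Steep psychometric curves tell you which are engaged. Keep assignments above 0.8 posterior probability, trying nearby cutoffs too.

Then estimate seven lags of win and error weights within each state, classifying both the present and earlier trials without renumbering them. With right coded +1 and left −1, negative error weights mean shifting.

Filtering out repetitive runs might create shifts, so apply this whole pipeline to simulations that have changing states and no history effects. Put both the overall and state estimates in your thesis, and conclude lose-shift only if engaged mice outdo the simulations.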